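Matching lanes on a detergent agarose gel seem to say that two vesicle samples carry the same protein assemblies. Yet one may be far richer in small clusters, because the gel preserves only what survives detergent and separates small species poorly.

A genome search can similarly miss the gene *ail* in *Yersinia enterocolitica* strains that carry it, probably because the database holds too different a version. Both methods respond to some forms of their target and make the rest look absent.

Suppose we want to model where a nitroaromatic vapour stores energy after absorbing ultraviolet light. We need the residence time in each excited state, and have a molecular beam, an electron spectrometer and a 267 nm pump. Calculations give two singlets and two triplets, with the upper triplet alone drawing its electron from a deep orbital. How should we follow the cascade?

Here too, one measurement must register unlike forms, and any that fails its requirements will drop out. Ionization tends to remove the excited electron and leave the original vacancy, so the upper triplet should yield a highly excited cation. A probe unable to supply that energy would probably miss it, and our model would deliver energy to the lowest triplet too early.

A missing step can thus be slow but invisible. For every state, especially triplets with no low-lying singlet counterpart, calculate the energy needed to reach its matching cation at the excited state's geometry. If the probe would barely cover it or fall short, choose extreme ultraviolet and examine high binding energies. Before beam time, also measure transient absorption, which requires no ionization, in an alkane at the same pump wavelength.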